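To gauge disease pressure on potted grass, ecologists sequence soil fungi and add up those classed as plant pathogens. The class includes parasites of any plant, however. A treatment difference can come largely from one fungus that probably lives on moss in the pots, and so say little about the grass.

A sum answers to all its contributors. Those that nobody meant to measure can create a change or cover one up.

**Exercise**

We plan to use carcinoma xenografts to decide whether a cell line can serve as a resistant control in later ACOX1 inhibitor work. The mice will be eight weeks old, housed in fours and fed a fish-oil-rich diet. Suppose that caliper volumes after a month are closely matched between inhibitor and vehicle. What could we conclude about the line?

**Solution**

Volume is also a sum, here being read as one of its terms. If that term falls while others rise, the sum need not move. Living cancer cells correspond to the true grass pathogens, and fluid, necrosis and stroma to the moss fungus. Counting everything as cancer would exaggerate survival, and a sensitive line could be adopted as the standard of resistance. The ecologist can split an existing table by taxon, but caliper readings cannot be split afterwards, so we need the tissue.

We could conclude only that bulk was similar. Limited evidence shows that ACOX1 inhibition on this diet can remove cancer cells while size holds, probably because fluid, necrosis and perhaps stroma replace them. Before calling the line resistant, cut at least three evenly spaced levels per tumor and scan the whole sections. Working blind, score pan-keratin-positive cells with intact nuclei outside necrosis. Multiply their share of tissue area by drained tumor weight, and classify the line on that burden, with size and weight as supporting data.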